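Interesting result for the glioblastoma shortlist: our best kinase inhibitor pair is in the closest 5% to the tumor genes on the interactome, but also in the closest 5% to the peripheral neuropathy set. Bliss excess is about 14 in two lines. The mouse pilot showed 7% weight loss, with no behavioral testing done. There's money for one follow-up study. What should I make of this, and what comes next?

The pair is worth pursuing, with neuropathy as an untested concern. Synergistic anticancer pairs without interaction warnings tend to lie close to both tumor and toxicity genes, so closeness alone should not be read as risk. Shared neural genes and well connected kinases may explain it here. A Bliss excess of 14 is encouraging if it holds at achievable brain concentrations. The 7% weight loss is usually tolerable but says nothing about nerves.

I would fund one orthotopic efficacy study with neuropathy endpoints built in.

1. Before spending, rerun proximity with degree-matched controls and shared genes removed. Keep the nerve tests whatever it shows, since even network propagation with enrichment can rank neurotoxicity backward. Check both drugs for clinical neuropathy and brain penetration.
2. Randomize to vehicle, each drug and the combination. About 10 to 12 mice per arm is typical, but power it for combination versus the better single agent.
3. Measure von Frey thresholds and cold sensitivity, blinded, at baseline and weekly. Use tumor-free satellite mice if affordable, since brain tumors confound behavior.
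4. Collect footpad skin for nerve fiber density, plus plasma and brain for drug levels, at a matched time point.

Advance if the combination beats both drugs without added nerve damage. If benefit and neuropathy appear together, lower or intermittent dosing is the next option. If existing data show that either drug cannot reach active brain levels, spend the money on your next pair.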